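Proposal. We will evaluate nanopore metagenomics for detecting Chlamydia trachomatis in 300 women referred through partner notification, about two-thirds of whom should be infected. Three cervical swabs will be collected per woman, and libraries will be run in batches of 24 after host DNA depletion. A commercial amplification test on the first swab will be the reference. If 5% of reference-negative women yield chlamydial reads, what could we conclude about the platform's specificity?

Review. This design charges every disagreement to the new method, although the reference examines a different specimen and most participants have the condition. Any reference misses some cases, probably including those in which little material reaches the tube. At high prevalence these become a substantial part of its negatives, and a method that finds them is penalised for being right.

If the commercial test has 95% clinical sensitivity and near-perfect specificity, about 9% of its negatives here are infected. Your 5% fits within that figure. Reporting 95% specificity could therefore understate the platform's performance and prompt needlessly strict read thresholds.

With 16S sequencing in similar populations, chlamydial reads in test-negative women can mostly be real infections, despite the diagnostic's superior detection limit. The evidence is scant, and nanopore barcode misassignment remains possible, so the supposed result alone would not settle specificity.

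Add replicate, pathogen-specific qPCR on a separately extracted third swab from every discordant woman, together with blanks and a sample of women negative by both methods. Missed infections should confirm well above that background, whereas cross-talk should follow high-burden samples in the batch. Reclassify confirmed women as infected, and report specificity against both the original and corrected labels.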